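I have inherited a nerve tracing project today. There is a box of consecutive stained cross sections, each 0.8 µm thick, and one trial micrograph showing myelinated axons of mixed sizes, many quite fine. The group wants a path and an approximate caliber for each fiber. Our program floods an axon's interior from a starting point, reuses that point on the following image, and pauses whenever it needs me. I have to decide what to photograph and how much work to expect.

My first decision is spacing. Fewer images sounds like less work, but a fine axon offers a target only a few pixels wide. Across a larger gap, wandering, changing shape and imperfect alignment make the seed miss so much more often that total corrections go up. Comparing an assumed tilt's shift with the radius would falsely reassure me, because axons are not straight, regular tubes.

First, I will measure inner areas on the trial image and calculate d = 2√(area/π). If many diameters fall below 4 µm, I will plan on every section.

Second, I will photograph at roughly ten pixels across an axon and align the series. The images stay in grayscale, since binarizing can break the myelin and let fills leak.

Third, before omitting anything, I will trace a short stretch at 0.8, 1.6 and 2.4 µm. Each run gets the same axons, with the finest in their true proportion.

Fourth, I will compare total stops over that fixed length and budget the job as axons × images × the stop rate at the chosen spacing. If I cannot run that pilot, I will multiply my 0.8 µm estimate by about 1.35 for alternate sections or 1.45 for every third. These factors have a narrow basis, cover only this spacing range and describe interruptions rather than hours, so my own counts take priority.

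Fifth, I will propagate each axon, drawing a circle by hand wherever the interior is too small to fill.

Finally, I will look for errors that never triggered a pause: jumping paths, abrupt area changes, and traces following pale gaps between sheaths. I will express area changes as percentages of each axon's mean, expecting the small ones to fluctuate more. My report will note that these images do not resolve unmyelinated fibers.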